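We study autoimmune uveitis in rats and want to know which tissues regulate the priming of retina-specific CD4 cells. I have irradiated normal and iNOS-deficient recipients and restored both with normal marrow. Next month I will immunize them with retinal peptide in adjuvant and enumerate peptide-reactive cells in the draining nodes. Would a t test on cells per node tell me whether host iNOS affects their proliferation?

That test would detect a difference without telling you whether the cells divided less or never arrived. In mice, irradiation combined with host iNOS deficiency can stop inflamed nodes from accumulating lymphocytes, enough to invert the apparent effect. Unirradiated knockouts give no warning of it. Support for this is limited, so treat it as a possibility to test in rats.

1. Add untransplanted rats of each genotype, and leave some animals unimmunized in all four groups.
2. Take an identical set of nodes before effectors depart, using a pilot to choose the day. Record total cells, bystanders and peptide-reactive cells.
3. For each group, divide the immunized geometric mean total by its own unimmunized value. Do likewise for bystanders.
4. Fit log count against group, immunization and their interaction, and inspect the interaction's confidence intervals.

Proceed to your comparison only if enlargement is similar, and check that its direction agrees with the untransplanted rats. Should deficient recipients alone stay near baseline, the host contribution remains undetermined. Converting to percentages will not repair unequal priming conditions.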